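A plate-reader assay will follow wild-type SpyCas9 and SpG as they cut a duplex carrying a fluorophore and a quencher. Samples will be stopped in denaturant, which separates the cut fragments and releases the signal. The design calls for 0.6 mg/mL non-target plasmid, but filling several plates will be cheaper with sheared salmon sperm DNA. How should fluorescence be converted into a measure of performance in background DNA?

Fluorescence rises linearly with product, so uncut and fully cut standards in matching background give the fraction cleaved:

f(t) = [F(t) − F_uncut]/[F_cut − F_uncut].

Fast and slow reacting populations contribute

f(t) = A1[1 − exp(−k1t)] + A2[1 − exp(−k2t)].

Shrinking both amplitudes fivefold changes neither rate, and dividing by the endpoint cancels the factor entirely. A normalized curve can therefore conceal the loss of most product.

Such losses occur. At 0.6 mg/mL, salmon DNA can hold wild-type to about a fifth of the target while its fast rate resembles that in plasmid. SpG cuts slowly in plasmid and undetectably in salmon DNA, whose varied sequences and exposed ends perhaps offer more binding sites.

To find the gap for your reagents, compare no competitor with each DNA at 0.6 mg/mL, sampling at 1, 10 and 120 minutes. If they differ or a trace is flat, try each at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, seeking product from both enzymes. Choose the plate conditions from that series, fit full time courses with free amplitudes, and report amplitudes beside rates.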